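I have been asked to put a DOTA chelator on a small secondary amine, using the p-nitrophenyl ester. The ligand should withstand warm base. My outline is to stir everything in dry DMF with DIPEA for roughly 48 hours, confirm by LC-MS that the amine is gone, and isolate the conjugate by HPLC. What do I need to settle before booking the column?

Losing the amine won't tell me that it has all become free conjugate. This coupling can leave conjugate with up to three additional p-nitrophenyl groups, which I would throw away by going straight to HPLC. Warming removes those species, most likely by converting them to what I want.

So I need four neutral masses: the amine plus 386.18 for product, then three further steps of 121.02. Finding only the first means I can purify at once. Finding the heavier ones calls for 3 hours of stirring at 70 °C, before I strip solvent or add acid. A second LC-MS should look for more product as well as less adduct, since some could go elsewhere.

The experience behind this comes from sulfonated biaryl PD-L1 ligands with piperidine or piperazine linkers, and it doesn't establish a better yield than immediate purification. Outside that family, I'll first require a heated aliquot to gain more product than an unheated one, measured against an internal standard.

I'll book the column late enough to allow for the mass search and heating.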